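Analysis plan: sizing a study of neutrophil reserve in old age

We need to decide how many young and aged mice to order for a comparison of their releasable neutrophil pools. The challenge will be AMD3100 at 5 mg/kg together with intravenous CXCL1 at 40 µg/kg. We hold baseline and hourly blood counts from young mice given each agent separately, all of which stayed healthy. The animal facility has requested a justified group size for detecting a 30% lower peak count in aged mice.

The group size depends on a challenge that the animals can tolerate, and the single-agent records cannot establish that. Injected at the same moment, these doses can rapidly kill even normal mice. Ordering spare animals would not solve this, so the schedule will be fixed before the calculation.

1. Every combination mouse will receive AMD3100, followed 20 minutes later by intravenous CXCL1. The agents will never be premixed or given in immediate succession. Shorter gaps and the opposite order have no established safety.
2. A few mice of each age will undergo this schedule first, by the intended routes. The lethality is poorly documented, findings across laboratories are mixed, and the risk without irradiation is unknown, so tolerance must be checked here. An observer will watch continuously after CXCL1 and apply agreed humane endpoints. Distress will halt dosing pending review of dose, route and interval.
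3. Vehicle and single-agent controls will also receive two injections 20 minutes apart. The second defines time zero.
4. Small samples taken before dosing and at one, two and three hours will locate each age group's peak. We anticipate roughly additive mobilization in young mice, about 10 to 14 times baseline, so combination samples will initially be diluted twice as much as single-agent samples. We will verify that their counts exceed both single-agent groups.
5. We will report absolute counts and fold mobilization, defined as count divided by the animal's own baseline. Absolute peak count will be primary because baseline differences distort ratios.
6. For 80% power at a two-sided 5% level, the number per group is approximately 16 × s²/d². Here s is the standard deviation of natural-log peak counts, and d is the magnitude of ln(0.70), about 0.36. Because a small pilot estimates s poorly, we will use a conservative value and round up.

The main order will follow only once both ages have tolerated the pilot.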